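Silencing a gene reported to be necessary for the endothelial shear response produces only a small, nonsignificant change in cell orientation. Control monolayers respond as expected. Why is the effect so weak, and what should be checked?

Incomplete loss of the protein is the likeliest explanation. A good reduction in mRNA can leave plenty of a stable protein, and transient silencing can fade during the experiment. Blot lysates from the start and end of flow, aiming for at least 80 to 90% depletion. If it falls short, test two or three independent siRNAs at around 10 to 30 nM and begin flow 48 to 72 hours after transfection. Immunostaining is useful too, since patchy transfection leaves normal cells that dilute the effect.

If depletion is good, the endpoint may be hiding the phenotype. Cells with impaired sensing can align slowly and still catch up by 24 hours, particularly under strong shear. Image at roughly 4, 8, 16 and 24 hours, and add a lower shear that only just aligns the controls. An early gap that later closes means that the gene affects the speed of the response.

The measurement may also be too insensitive. Score elongation separately from orientation, and use an alignment index or the fraction of cells within 20 to 30 degrees of flow, since averaging signed angles can make random and aligned cells look alike. Analyze a few hundred cells per condition, blind and away from the channel walls and ends, and treat independent experiments as the replicates. If the confidence interval includes the published effect, the result is inconclusive and needs more repeats.

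Finally, the requirement may depend on context. Matrix coating, basal medium, serum, confluence and endothelial cell type all influence which pathways cells use, so compare these with the original report. HUVECs, for example, can need VEGFR2 to align in M199 but not in EBM-2 with 2% serum. This may not apply to your gene, but if your basal medium differs, try both at matched serum, shear and donor. Check that the original report actually measured orientation, because a gene can be needed for KLF2 induction or eNOS activation without being needed for alignment.

The most efficient next experiment combines two siRNAs, a blot and a time course under the published conditions. If that is negative, a CRISPR knockout will distinguish sufficient residual protein from a gene that is dispensable in your system.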